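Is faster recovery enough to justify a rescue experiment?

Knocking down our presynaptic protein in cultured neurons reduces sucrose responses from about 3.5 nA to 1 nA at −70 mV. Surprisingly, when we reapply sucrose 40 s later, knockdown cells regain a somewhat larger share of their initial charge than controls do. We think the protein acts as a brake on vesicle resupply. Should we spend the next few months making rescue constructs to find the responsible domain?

Hold off until you know whether the recording could produce that difference. Access resistance can climb about twofold between sucrose exposures, and the resulting voltage error hurts large currents most.

For a fully restored pool, the expected peak ratio is 1/(1 + I × ΔR/V), where I is the first peak, ΔR is the added uncompensated resistance, and V is the driving force. Adding 10 MΩ at 70 mV predicts 0.67 for your controls and 0.88 for the knockdown. Charge is generally distorted less, but the bias points the same way as your proposed brake.

The twofold figure is only thinly documented, so measure it. Put a 5 mV hyperpolarization 100 ms ahead of both exposures and divide that voltage by each capacitive peak. Next, see whether the gap survives replacing each current magnitude with I/(1 − I × R/V), using that exposure's uncompensated R, before plateau subtraction and integration. Because this correction is approximate, also bring control currents down toward 1 nA with a slowly dissociating receptor antagonist.

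If the gap persists with matched amplitudes and resistance changes, you have a difference in relative recovery worth pursuing.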